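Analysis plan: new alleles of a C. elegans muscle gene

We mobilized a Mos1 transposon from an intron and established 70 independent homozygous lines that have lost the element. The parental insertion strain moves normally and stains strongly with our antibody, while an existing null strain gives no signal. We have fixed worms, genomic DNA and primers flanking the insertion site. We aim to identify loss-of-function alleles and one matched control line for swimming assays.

The flanking primers survey only a fraction of this gene, whereas the antibody reports on its product. An excision line can lack protein despite a normal-sized amplicon and intact exons, so band size will neither exclude a line nor qualify a control.

1. We will stain all 70 lines first, alongside parental and null worms.
2. From unsaturated images, we will calculate S as mean muscle intensity minus background. Residual signal is (S_line − S_null)/(S_parent − S_null).
3. Lines repeatedly below the range of parental animals will be crossed to the null and compared with the corresponding heterozygotes. Those failing to complement will be tested for cDNA rescue.
4. We will sequence the entire locus, introns included, against the parent and a precise excision. Genetically confirmed alleles will be retained even if their changes look harmless.

The control must both stain and swim normally. Evidence for such hidden lesions comes from a single fly allele, so we will cross-tabulate staining against band size to see whether they occur here.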